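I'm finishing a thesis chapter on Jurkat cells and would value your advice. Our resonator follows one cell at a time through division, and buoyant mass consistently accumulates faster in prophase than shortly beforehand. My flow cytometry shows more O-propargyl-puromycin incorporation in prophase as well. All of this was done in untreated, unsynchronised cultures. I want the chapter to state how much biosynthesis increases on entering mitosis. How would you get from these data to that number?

First rerun both assays with and without a swelling inhibitor. Cells swell in early mitosis, possibly by importing ions, which can add weight regardless of any simultaneous rise in translation. Start with 10 µM EIPA, present from one to four hours before entry. As the approach is little tested, confirm that swelling stops while G2 growth continues. If puromycin incorporation is unaffected, use the inhibited prophase-to-G2 ratio of mass-normalised slopes for your number, and label whatever excess EIPA removed as swelling-associated. If incorporation falls, you cannot separate the two.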